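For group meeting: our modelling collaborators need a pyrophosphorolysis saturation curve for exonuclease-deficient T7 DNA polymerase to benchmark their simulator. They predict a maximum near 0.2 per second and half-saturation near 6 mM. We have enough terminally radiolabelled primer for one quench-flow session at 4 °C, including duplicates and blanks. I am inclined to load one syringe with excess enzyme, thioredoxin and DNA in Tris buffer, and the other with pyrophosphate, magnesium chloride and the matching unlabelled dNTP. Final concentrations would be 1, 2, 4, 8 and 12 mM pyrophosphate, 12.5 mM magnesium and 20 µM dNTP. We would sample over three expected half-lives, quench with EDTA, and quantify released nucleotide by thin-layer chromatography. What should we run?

If the prediction holds, our rates will run from about 0.03 to 0.13 per second, so three half-lives will take roughly 73 to 16 seconds. Mixing and EDTA quenching are easily fast enough. Excess enzyme should keep DNA binding out of the rate, and unlabelled dNTP should refill the primer end and limit reincorporation of released label. Residual exonuclease would appear in the blanks and yield a monophosphate that chromatography can separate. Our top point reaches only two thirds of the predicted maximum, so the fitted limit will be an extrapolation.

But will each point contain the pyrophosphate we assign to it? With equal-volume mixing, our highest syringe holds 24 mM pyrophosphate and 25 mM magnesium, sitting cold for minutes. Magnesium pyrophosphate is poorly soluble, so precipitation is a serious risk, and it would deplete the high points most. We could get clean exponentials and agreeing duplicates on a curve that flattens simply because substrate has left solution. Blanks without pyrophosphate would look perfect.

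Keeping the two apart until mixing halves their concentrations on contact and cuts their time together to the reaction itself. The mixture may still be supersaturated, and we cannot be sure that precipitation will be slow enough, but testing that costs no primer. Chelation will also lower free magnesium towards the top of the series. Adding more would encourage precipitation, so the curve is best understood as applying at fixed total magnesium, which is the condition to simulate.

We should move all the magnesium to the enzyme and DNA syringe, at 25 mM, leaving pyrophosphate and dNTP in the other. Before loading any label, we should mix mock reactions at 4 °C and follow light scattering over each planned time course. We then run the concentrations that stay clear, and if that excludes the top points, we give the modellers the measured rates without claiming a maximum.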